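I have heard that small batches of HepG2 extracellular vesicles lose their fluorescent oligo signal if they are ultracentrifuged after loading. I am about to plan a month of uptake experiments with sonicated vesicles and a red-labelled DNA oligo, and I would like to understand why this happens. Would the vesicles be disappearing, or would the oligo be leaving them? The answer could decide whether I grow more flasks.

The effect itself is clear. At around 15 µg, one spin leaves hardly any oligo signal on capture beads. The cause is not settled. I might recover too few vesicles, or the oligo might be held so loosely that it comes away. Reading only oligo fluorescence after the spin cannot separate these, so I need an unspun reference and an independent measure of the vesicles.

1. I will load one batch and divide it into two 15 µg portions.
2. I will ultracentrifuge one, leave the other alone, and bring them to equal volumes.
3. I will capture each on 4 µL of 4 µm aldehyde/sulfate latex beads, and prepare beads with oligo only as well.
4. I will stain for CD63 and record the intensity of both marker and oligo.
5. Since that much material can saturate the beads and hide a loss, I will dilute both portions by the same factor until CD63 intensity responds to vesicle amount.

If CD63 and oligo fall together, I am losing vesicles or capturing them badly. A bigger prep would be the first thing to try, and I would repeat the comparison to see whether it helped. If CD63 holds while oligo falls, the cargo is leaking or loosely bound, and extra flasks may be wasted. If neither falls, the signal survives in my hands, and I can move on to checking delivery on cells.

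My uptake work need not wait for the explanation. I can add the whole sonicated mixture to cells and give control wells the same final concentration of free oligo, for instance 4 µM in both. After 4 or 8 hours I will wash, fix and compare them by flow cytometry, counting only the increase over free oligo. I will start that way, and let the bead comparison decide whether to try more flasks.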